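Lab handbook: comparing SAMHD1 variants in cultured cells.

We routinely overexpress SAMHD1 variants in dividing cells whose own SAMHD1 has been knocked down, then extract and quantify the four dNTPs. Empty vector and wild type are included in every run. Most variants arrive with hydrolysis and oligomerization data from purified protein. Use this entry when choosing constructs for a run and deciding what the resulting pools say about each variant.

A measured pool reflects synthesis, consumption and hydrolysis inside the cell. There, overexpressed SAMHD1 is concentrated, surrounded by GTP and possibly mixed with residual endogenous subunits. These conditions might offset a regulatory defect, although the mechanism has not been established. A regulatory mutant that seems inactive after purification can therefore be a poor stand-in for a dead enzyme.

1. Label each mutation as catalytic or regulatory, because this guides the prediction. Place catalytic mutants near empty vector and T592 variants near wild type. Expect partial depletion from the allosteric mutant D137A, and leave its size open until you have a pilot.

2. Always use a catalytic mutant such as D207N as the null, at matched expression. This is the essential step, because favorable cellular conditions cannot restore a broken active site. Using D137A can build real hydrolysis into your baseline.

3. Compute R = (empty vector − mutant) / (empty vector − wild type) for every dNTP. This scales depletion from none at zero to wild type at one. Take uncertainty from independent transfections, and test against both controls, since differing from wild type does not make a mutant inactive. Do not report R as relative enzyme rate, because other fluxes shape the pool.

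4. Follow up any R above zero. Reducing expression toward endogenous levels tests compensation by abundance, while moving to knockout cells tests assistance from native protein.

5. Verify that the catalytic mutant scores near zero, and rank the samples by both LC-MS/MS and single-nucleotide incorporation. Agreement makes an assay artifact less likely.

6. Measure phenotypes such as LINE-1 restriction in their own assays, because they can disappear while dNTP depletion persists.

Support for these expectations is limited, and laboratories do not all agree, so check them in each new line. Do not assume that they extend to nondividing cells, endogenous expression or other enzymes.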